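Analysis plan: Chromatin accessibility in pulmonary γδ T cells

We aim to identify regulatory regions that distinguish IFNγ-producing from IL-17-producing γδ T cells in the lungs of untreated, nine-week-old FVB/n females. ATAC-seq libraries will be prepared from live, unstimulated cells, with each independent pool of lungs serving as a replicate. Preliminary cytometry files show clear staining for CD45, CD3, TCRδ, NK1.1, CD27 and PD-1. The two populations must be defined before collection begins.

Population definitions: Among live, single CD45⁺ CD3⁺ TCRδ⁺ lymphocytes, all CD27⁺ cells will form the IFNγ-biased sample and CD27⁻ cells the IL-17-biased sample. A fluorescence-minus-one control will fix the boundary. NK1.1 will be recorded but will not determine collection.

Rationale: Although NK1.1 marks IFNγ-biased cells in C57BL/6J, its association is reversed in FVB/n, where it is prominent on IL-17-biased Vγ6⁺ cells. These are the largest lung γδ subset, so an NK1.1⁺ library would probably profile mostly the wrong cells. Requiring NK1.1 after CD27 would sacrifice material without established benefit.

Input: Pool sizes will assume about 5,000 sorted γδ T cells per lung, with a minority being CD27⁺.

Validation: Because support for the reversal is limited, we will first plot NK1.1 against CD27 beside C57BL/6J controls. CD27⁺ samples must contain few CD3-bright, PD-1-high events, which suggest Vγ6⁺ carryover. Aliquots of both fractions will undergo IFNγ and IL-17A staining after three hours in PMA, ionomycin and brefeldin A.

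Interpretation: Accessibility will be compared within pools, treating both fractions as enriched populations that may overlap in function.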